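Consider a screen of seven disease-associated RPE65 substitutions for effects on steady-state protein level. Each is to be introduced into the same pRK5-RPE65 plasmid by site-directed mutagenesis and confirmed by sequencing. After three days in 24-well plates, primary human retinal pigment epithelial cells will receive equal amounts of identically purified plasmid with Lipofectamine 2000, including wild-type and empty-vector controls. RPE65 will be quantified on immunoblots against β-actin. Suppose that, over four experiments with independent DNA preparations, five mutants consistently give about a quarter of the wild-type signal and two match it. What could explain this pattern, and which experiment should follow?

A steady-state band reflects how much plasmid reaches the cells, how quickly protein is made from it, and how quickly that protein is removed. Primary cells transfect unevenly, so delivery is the first thing to weigh. To explain the pattern, the same five plasmids would have to enter cells about fourfold less efficiently in every experiment. Yet they are the same size as the wild-type plasmid, differ by only a base or a few, and are purified and dosed identically. Lipid complexes do not distinguish such changes, and a poor preparation or well would not follow the same mutants through four experiments with independent DNA. Delivery can be set aside.

The constructs also share a promoter, untranslated regions and translation start, and missense changes seldom reduce synthesis fourfold. They commonly do impair folding, which exposes a protein to cellular quality control. The two mutants that match wild type accumulate normally and may cause disease another way, such as by impairing catalysis.

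The likeliest explanation is therefore that the five substitutions destabilize RPE65 and accelerate its degradation. The next experiment is a cycloheximide chase comparing them with wild type, with parallel wells given a proteasome inhibitor such as MG132 or a lysosomal inhibitor such as bafilomycin A1. Faster loss of the five mutants, slowed by MG132 but not bafilomycin, would identify proteasomal degradation as the cause of their low levels.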